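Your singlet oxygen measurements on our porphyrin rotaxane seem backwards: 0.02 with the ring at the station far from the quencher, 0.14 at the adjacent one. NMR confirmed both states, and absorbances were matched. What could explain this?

My best bet is folding, so the far station doesn't actually keep the porphyrin away from the quencher. I'd consider these causes in order:

1. The far state may fold, bringing porphyrin and quencher into contact despite the correct station assignment. In a flexible ammonium/triazolium shuttle, electrostatics and π-stacking probably make the protonated state more compact, and deprotonation loosens it. Check for ROESY contacts, upfield quencher signals, or a triazolium N-methyl that moves downfield on deprotonation as it loses porphyrin shielding. Another solvent may open it up; otherwise, you need a stiffer spacer.
2. The far state may contain another quencher, particularly if you switch with acid and base. Free amines, including leftover base, can quench both excited porphyrin and singlet oxygen. Remove the switching reagents and remeasure with matching counterions. Compare Q bands too, since matched absorbance at one wavelength can hide porphyrin protonation.
3. The adjacent quencher may increase triplet formation, through charge recombination or a heavy atom effect. In that case, you have a working switch with the opposite sense.

The quickest control is to put a quencher-free porphyrin through identical additions. If its yield changes similarly, the reagents are responsible. Then compare the rotaxane's fluorescence in both states. Weaker emission in the far state suggests folding or amine quenching. Weaker emission in the adjacent state fits enhanced triplet formation but doesn't exclude folding, since fluorescence won't reveal triplet quenching.

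If that is inconclusive, measure time-resolved 1270 nm emission, which separates singlet oxygen production from its lifetime. If the values came from DPBF bleaching, also run dark and sensitiser-free blanks, because acid and stray light can consume the trap.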